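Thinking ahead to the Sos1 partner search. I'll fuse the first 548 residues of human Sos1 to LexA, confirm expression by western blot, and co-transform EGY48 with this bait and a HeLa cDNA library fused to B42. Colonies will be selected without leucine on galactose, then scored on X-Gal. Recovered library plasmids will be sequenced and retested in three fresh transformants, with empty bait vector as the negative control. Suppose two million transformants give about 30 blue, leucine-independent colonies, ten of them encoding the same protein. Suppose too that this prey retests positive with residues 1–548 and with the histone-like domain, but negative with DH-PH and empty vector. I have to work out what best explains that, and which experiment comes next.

The best explanation is that this prey binds the N-terminal region of Sos1, most likely through the histone-like domain. The next experiment is co-immunoprecipitation from human cells.

Could the bait simply be switching on the reporters by itself? Empty bait vector doesn't test that, but the screen does. Every transformant carries LexA-Sos1(1–548), so a self-activating bait would give growth and blue colour almost regardless of the library insert. I would see thousands of colonies or a lawn, whereas 30 in two million is about one in 70,000. Weak leakiness might let a few random clones through, but it would not pick out the same protein ten times and then reproduce in fresh transformants. Self-activation therefore doesn't explain this hit.

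The other results fit a specific interaction. Retesting the recovered plasmid excludes a chance mutation in the original yeast colony. The negatives with empty vector and DH-PH show that the prey does not activate the reporters alone, bind LexA or stick to every bait. The positive with the histone-like domain points to roughly the first 200 residues as the binding region. If the ten clones have different insert ends, they are independent isolates, and their overlap will also narrow down the part of the prey involved.

I'll express the tagged prey in HeLa or HEK293 cells with full-length Sos1, Sos1 lacking the histone-like domain, or that domain alone, and include a tag-only control and input blots. I expect the prey to come down with the full-length protein and the isolated domain, but poorly with the deletion, which would confirm the mapping independently of the yeast reporters. After that, I'll try the endogenous proteins in starved and EGF-stimulated cells, then a pull-down with purified proteins to establish whether the contact is direct.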